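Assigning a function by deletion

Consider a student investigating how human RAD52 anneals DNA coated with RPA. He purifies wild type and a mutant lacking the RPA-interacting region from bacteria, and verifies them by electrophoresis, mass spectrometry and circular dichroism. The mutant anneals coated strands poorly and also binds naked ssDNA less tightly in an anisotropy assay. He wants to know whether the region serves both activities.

A deletion can change both what a protein does and how it assembles. Recombinant RAD52 may contain open rings of up to ten subunits and closed rings of eleven, which the student's three checks cannot tell apart. The closed form binds ssDNA approximately tenfold less tightly, and RPA does not stimulate it. Since deletions in the C-terminal region can enrich this form, either defect might reflect assembly alone.

The remedy is to compare the same form of each protein. Fractionate both on a high-resolution cation exchanger at pH 7.0, from 0.2 to 0.6 M NaCl. Open rings emerge first, although electron microscopy must confirm this because deletions alter charge. Repeat both assays using equal concentrations of open rings, counting ten subunits each.

Judge the two defects separately. If DNA affinity recovers, its apparent loss points to ring closure. If annealing with RPA remains poor, the region probably has a further role, and RPA binding should be measured directly.

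This behavior is not seen universally, and some preparations contain only closed rings, so inspect every batch. Closure may also be an overexpression artifact with no cellular significance.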